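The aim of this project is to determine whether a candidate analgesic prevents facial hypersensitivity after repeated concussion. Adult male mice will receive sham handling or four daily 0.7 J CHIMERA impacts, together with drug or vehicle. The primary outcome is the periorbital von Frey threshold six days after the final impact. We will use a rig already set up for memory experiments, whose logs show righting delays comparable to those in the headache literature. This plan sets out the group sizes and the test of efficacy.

Before enrollment, we will center the impact over bregma, fix head position by external landmarks and confirm contact with an inked piston. Hits about 5 mm farther forward can delay righting just as much while leaving thresholds near sham. The logs thus document loss of consciousness, but cannot tell us whether the drug will have any allodynia to prevent.

A pilot will compare sham, bregma and, if different, the inherited position at equal energy. We will fit threshold = sham mean + site effect and report the between-site contrast with its 95% confidence interval. This local check is necessary because support for the site effect is limited. Group sizes will follow from the pilot variance and the smallest worthwhile fraction of the bregma deficit that treatment could prevent.

Efficacy will be estimated as the injury-by-treatment interaction. Day-five grimace scores and day-seven trigeminal Egr1 will corroborate the phenotype. If injured vehicle mice right slowly but retain sham-like thresholds, we will report efficacy as unresolved and audit placement before considering more energy.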